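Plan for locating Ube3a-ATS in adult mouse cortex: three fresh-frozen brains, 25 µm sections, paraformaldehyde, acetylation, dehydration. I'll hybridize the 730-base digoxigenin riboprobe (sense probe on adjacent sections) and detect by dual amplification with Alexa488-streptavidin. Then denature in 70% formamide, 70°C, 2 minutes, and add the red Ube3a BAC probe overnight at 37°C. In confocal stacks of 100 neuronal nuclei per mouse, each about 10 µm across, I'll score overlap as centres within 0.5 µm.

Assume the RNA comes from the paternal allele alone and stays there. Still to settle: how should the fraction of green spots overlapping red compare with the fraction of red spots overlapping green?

The BAC detects both parental loci, so an intact neuronal nucleus should show two red spots. RNA made and retained at the paternal locus gives one green spot, beside or on top of one of them.

Could chance produce that overlap in so small a space? A 0.5 µm scoring radius within a 5 µm nuclear radius covers (0.5/5)³, or 0.1%, of the volume. Two red targets give roughly 0.2%, less than one accidental overlap per 100 nuclei. Even confining the signals to a tenth of the nucleus would raise that only to about 2%, so chance is negligible with distances measured in three dimensions.

For 100 complete, expressing nuclei, the ideal count is 100 green spots, 200 red spots and 100 overlapping pairs. Missed signals and sectioned nuclei will lower the observed fractions somewhat.

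Expected in each mouse: nearly all green spots overlap red, while about half of red spots overlap green, a ratio of roughly two to one. The unpaired red spot is the maternal allele.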